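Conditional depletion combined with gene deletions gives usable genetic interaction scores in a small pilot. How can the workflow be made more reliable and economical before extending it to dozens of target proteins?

I'd standardise strain validation first, then pool the assays, since poor degrons create false interactions and individual cultures drive cost. These numbers assume a yeast growth screen.

1. Use one background and tagging design, with two independent clones per target. Compare untreated clones with the parent for growth and protein abundance, using a native-protein antibody or mass spectrometry, and move or change tags that impair either.
2. Measure depletion in several deletion backgrounds, since altered degradation can mimic suppression.
3. Titrate each target. For essential proteins, aim for a 20 to 40% growth reduction, leaving room to detect both aggravation and rescue.
4. Pool barcoded deletions, maintain about 500 cells per barcode, and sequence at the start and after five to ten generations. For only a few dozen deletions, colony arrays may be cheaper.
5. Run three biological replicates with inducer and vehicle. Include neutral deletions, an untagged deletion pool and known interactions in every batch.
6. Score fitness per generation against a multiplicative expectation, using single perturbations from the same batch. Also compare each deletion with and without the tag in vehicle. A tag alone can lower a protein enough to alter a mutant's phenotype while wild-type growth stays normal, which an inducer versus vehicle comparison misses.
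7. Trial five or six varied targets, then retest hits individually with complementation.

Before scaling, downsample the pilot data to see how few measurements preserve your hits. Save on time points and sequencing depth before sacrificing independent clones, and freeze single-use aliquots of each pool so that repeats start identically.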